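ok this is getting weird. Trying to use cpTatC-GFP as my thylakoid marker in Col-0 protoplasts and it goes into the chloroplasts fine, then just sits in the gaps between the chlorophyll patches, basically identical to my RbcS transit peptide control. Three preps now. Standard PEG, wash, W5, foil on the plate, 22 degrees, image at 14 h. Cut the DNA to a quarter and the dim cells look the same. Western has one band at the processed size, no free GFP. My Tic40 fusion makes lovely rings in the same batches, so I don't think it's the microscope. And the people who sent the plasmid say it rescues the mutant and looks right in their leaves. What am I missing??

My best bet is the foil. Your protoplasts make all their cpTatC-GFP in the dark, whereas the leaves it works in get light. cpTatC is imported and processed, then passes through the stroma before insertion. Import continues in darkness, but thylakoid delivery can stall, probably because the proton motive force is weaker. That isn't established for cpTatC, but it would give you a processed band and a stromal pattern. Tic40 goes to the envelope, so its rings don't test thylakoid insertion, and the dim cells argue against simple overload.

Split your next transfection between foil and the plants' usual growth light, side by side at 22 degrees. Use the quarter DNA dose, seal against evaporation, and treat the RbcS control the same way. Image both at 12 h, then give the foil plate five hours of light and look again. If cpTatC moves onto the chlorophyll with light and RbcS doesn't, you have your fix. A failed late rescue means less, as stalled protein may not recover. For routine lit overnight runs, grow the plants on a reversed 12 h light, 12 h dark cycle, so incubation falls in their day and more cells stay healthy.

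The other real possibility is that it's already inserted. cpTatC sits mainly in unstacked stroma lamellae, while the bright chlorophyll patches are grana, so correct localisation can look very like stroma. To tell, lyse both samples hypotonically, pellet the membranes, wash with 0.1 M sodium carbonate and blot equivalent fractions for GFP. Your RbcS control should be soluble, and inserted cpTatC should stay with the green pellet, although aggregates can too. Heat these samples only gently, since boiling can aggregate TatC. Ask the senders for a zoomed image of single chloroplasts as well, to see what they mean by right.

If it stays soluble in the light, try 24 h in case insertion is just slow, then move to infiltrated leaves or their stable line. If it's in the membrane but still looks stromal, it's a poor imaging marker for your purpose, and I'd use chlorophyll itself or try an Lhcb1 fusion.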